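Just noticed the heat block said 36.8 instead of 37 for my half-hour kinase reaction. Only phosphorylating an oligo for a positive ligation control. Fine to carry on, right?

Yes, carry on. A 0.2 °C difference has no meaningful effect on the kinase and is within the normal accuracy of a heat block, so there is no need to extend the incubation.

If it's T4 PNK, heat inactivate as usual at 65 °C for 20 minutes, particularly if the ligation contains a dephosphorylated vector that active kinase could rephosphorylate. Any spare phosphorylated oligo will keep at −20 °C for your next control.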